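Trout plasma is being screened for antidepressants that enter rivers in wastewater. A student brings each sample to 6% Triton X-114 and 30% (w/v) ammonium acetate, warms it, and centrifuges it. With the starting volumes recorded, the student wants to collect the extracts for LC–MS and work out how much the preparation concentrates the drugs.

Remove any aqueous liquid beneath the surfactant before measuring or diluting the extract.

**1. Why might pouring be insufficient?**

High salt can put the surfactant between two watery layers. Pouring leaves the lower one, inflating the extract volume and understating preconcentration.

**2. How should the student handle three layers?**

The student should decant the first, slowly pull out the third with a microsyringe touching the tube bottom, and then measure and dilute the second.

**3. Must trout plasma behave this way?**

No. Layering may vary with the matrix, so find the viscous band in a trial tube first.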